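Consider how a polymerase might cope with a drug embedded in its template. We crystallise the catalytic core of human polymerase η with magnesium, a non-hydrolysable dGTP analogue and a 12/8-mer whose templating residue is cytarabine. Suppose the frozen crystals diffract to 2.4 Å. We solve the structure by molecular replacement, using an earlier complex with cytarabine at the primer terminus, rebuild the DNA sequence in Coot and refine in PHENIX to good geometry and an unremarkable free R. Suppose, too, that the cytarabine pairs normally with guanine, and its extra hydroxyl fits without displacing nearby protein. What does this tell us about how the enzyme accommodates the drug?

Molecular replacement takes its starting phases from a known structure, but the amplitudes come from our new crystal. Could we simply be seeing the cytarabine we built? That would require one residue to dominate the phases, whereas it supplies roughly twenty of several thousand atoms. At 2.4 Å, with the rest well refined, a misplaced base or displaced side chain should leave clear difference density. The search model also carried the drug at a different position, so it could not have handed us a templating arabinose. A routine omit map will display the evidence, although fine details of sugar pucker remain approximate at this resolution.

We can therefore conclude that polymerase η accommodates templating cytarabine much as it does deoxycytidine. The base forms a Watson–Crick pair with the incoming guanine, and the active site already has room for the extra 2′-hydroxyl. This gives us a structural explanation for how the enzyme could insert the correct nucleotide opposite the drug, captured just before bond formation.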